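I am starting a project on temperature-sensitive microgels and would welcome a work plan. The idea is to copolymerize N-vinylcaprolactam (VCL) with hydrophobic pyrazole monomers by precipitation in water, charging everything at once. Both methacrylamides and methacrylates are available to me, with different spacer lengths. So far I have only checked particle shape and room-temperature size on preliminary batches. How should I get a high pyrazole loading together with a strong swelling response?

Your choice of monomer matters most. Faster-reacting comonomers might seem certain to end up as cores under VCL shells, yet short-spacer pyrazole methacrylamides can prevent VCL from being incorporated. In batch, allow for roughly double the intended content, and for almost VCL-free, unresponsive particles near 15 mol%. Higher loadings and more pyrazoles per monomer make this worse. Such particles would pass both checks you have done.

1. Begin with a long-spacer pyrazole methacrylate, whose content should track feeds of 5–15 mol%.

2. Where a short spacer is essential, reduce its feed, or initiate VCL and crosslinker alone and introduce the comonomer about three minutes later. Expect some remaining excess, and let measured composition guide the timing.

3. Analyze every product, including your preliminary batches. Put a weighed amount of dialyzed, dried material in deuterated chloroform, add a known amount of benzyl benzoate, and acquire a proton NMR spectrum. Select a pyrazole signal above 6 ppm, away from the standard's peaks.

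4. Obtain comonomer moles from n = n_standard × (I/H)/(I_standard/H_standard), where each I is an integral and each H is the number of protons behind it. Disregarding crosslinker, obtain VCL moles from v = (m − nM)/139.2, using sample mass m in grams and comonomer molar mass M. The true loading is n/(n + v).

5. Compare hydrodynamic diameters at 20 and 50 °C before booking a full ramp. Equal diameters without poly(VCL) signals point to exclusion. Growth in both diameter and polydispersity suggests that aggregates may be concealing a collapse.

6. Verify any collapse through turbidity and the weakening of poly(VCL) NMR signals on warming in heavy water. Make sure cooling reverses it.

7. Repeat microscopy whenever you change how the monomer is added. Late addition of a hydroxyl-bearing, long-spacer bis(pyrazolyl) monomer can produce raspberry or dumbbell shapes.

This guidance rests on a small family of monomers and does not separate spacer length from the polymerizable group. Rely on steps 3 to 5 for each new monomer you try.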